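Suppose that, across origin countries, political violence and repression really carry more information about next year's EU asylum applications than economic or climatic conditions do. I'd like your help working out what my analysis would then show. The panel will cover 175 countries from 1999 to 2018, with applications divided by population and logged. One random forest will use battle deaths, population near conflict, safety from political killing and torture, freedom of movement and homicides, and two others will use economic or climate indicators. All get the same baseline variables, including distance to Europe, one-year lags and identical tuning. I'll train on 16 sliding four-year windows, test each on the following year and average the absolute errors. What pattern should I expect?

Because the three forests share their baseline variables, tuning and test years, differences in error should mainly reflect what each set of indicators adds. Two features could weaken that correspondence.

The first is that the years after 2011 might dominate. However, the outcome is a logged rate, errors are absolute, and each of 175 countries counts equally, so Syria's enormous application numbers carry limited weight. As a rough illustration, six strongly affected countries over eight test years supply 48 of about 2,800 predictions, under 2%. Even an advantage of a full log unit on all of them would move the overall mean error by less than 0.02. About half the test years also precede the uprisings. The episode could widen a lead, but is unlikely to create a substantial one.

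The second is that the same countries appear in training and testing, and asylum rates are persistent. A forest can recognise a country from stable characteristics and recall its usual rate, which could flatter slowly changing economic indicators. Yet all three models already have identifying information such as distance to Europe, and the repression measures are persistent too. This should make all the models look fairly competent and narrow their differences. It would probably reverse the ranking only if the true advantage of violence were slight.

Under the stated supposition, the violence and repression forest should have the lowest average absolute error and lead in most of the 16 test years, including years before 2011, though not necessarily in every one. The margin may be modest, and all three models will tend to underpredict sudden surges such as that of 2015. The premise does not fix the order of the economic and climate models. This pattern would support better next-year prediction from political conditions in these countries, without establishing what causes people to leave.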